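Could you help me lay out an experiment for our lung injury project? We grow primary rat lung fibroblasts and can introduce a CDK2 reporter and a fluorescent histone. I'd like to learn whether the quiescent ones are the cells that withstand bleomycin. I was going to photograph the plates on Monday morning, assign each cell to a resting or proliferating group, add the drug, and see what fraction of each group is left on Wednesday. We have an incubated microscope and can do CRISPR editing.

Keep the microscope running from Sunday to Wednesday. In nontransformed human epithelial cultures, DNA damage rapidly makes many cycling cells quiescent, and lineages that keep cycling survive worst. For rat fibroblasts, assume that Monday's labels can change too, and treat protection as an open question. With one photograph, a tie would be uninterpretable, since your proliferating group could have spent most of the exposure at rest.

1. Plate cells expressing DHB-mVenus and fluorescent H2B so that they stay subconfluent. Include vehicle wells.
2. Image every 12 minutes for 16–24 hours to establish each lineage's starting state. CDK2 activity is the cytoplasmic reporter signal divided by the nuclear signal.
3. Exchange half the medium for 2× bleomycin and image for about two more days. This continued reading matters most, because it reveals switching whether or not switching helps.
4. Sort the lineages into already quiescent, converting and persistently cycling. Call conversion when a cycling cell's daughters remain at or below 0.5 from 3 hours after anaphase, or when activity falls below 0.6 without mitosis.
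5. Score death as H2B condensation without division. End a lineage when its last member dies, censor those alive at the final frame, and draw a Kaplan–Meier curve for each class.
6. Take the lineages alive at a preset time, say 18 hours after dosing, classify them by their behavior so far, and count only later deaths. Cells killed before they can convert otherwise count as persistent, which may exaggerate the converters' advantage. If that advantage vanishes here, don't attribute it to conversion.
7. Compare p21 knockouts with wild type under bleomycin and vehicle. Genotype cannot change during treatment, and in the epithelial system knockouts lack spontaneous quiescence. Extra deaths confined to drug-treated knockouts would support protection, though p21's effects on apoptosis could also explain them.

Start the knockout now, book 72 hours of imaging, and base your answer on the three curves, the 18-hour comparison and the genotype result together.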